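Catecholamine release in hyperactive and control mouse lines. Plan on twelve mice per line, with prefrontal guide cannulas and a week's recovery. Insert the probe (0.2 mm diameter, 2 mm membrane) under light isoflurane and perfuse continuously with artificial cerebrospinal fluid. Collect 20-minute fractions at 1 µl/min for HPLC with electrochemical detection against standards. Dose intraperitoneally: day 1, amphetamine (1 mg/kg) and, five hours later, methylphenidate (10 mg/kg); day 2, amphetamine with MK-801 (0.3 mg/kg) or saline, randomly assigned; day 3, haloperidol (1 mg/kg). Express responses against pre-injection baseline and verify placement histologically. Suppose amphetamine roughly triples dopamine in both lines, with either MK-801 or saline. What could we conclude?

I'll start with the dopamine itself. In prefrontal cortex it leaves dopaminergic and probably some noradrenergic terminals, and most is taken up, largely by the noradrenaline transporter, or metabolised before reaching the probe. Only a modest fraction of the remainder crosses the membrane, and some of that may oxidise in the tubing or vial before HPLC separates it from noradrenaline and metabolites. Could these losses manufacture a tripling? With consistent handling they remove roughly the same proportion before and after injection, so they cancel, provided baseline peaks are quantifiable. The final division does discard absolute concentration, so two lines could both triple from different starting levels.

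Next I wonder about leaving the probe in for three days. Fouling and gliosis can reduce recovery and alter local release, but each response has its own baseline, and drift over a few hours should be small beside a threefold rise. The MK-801 comparison falls on day 2, within the usual working life of a probe, with both randomised groups equally exposed. Amphetamine and methylphenidate have half-lives of roughly an hour in mice, so overnight carryover should be negligible. Haloperidol, the lingering drug, comes last. To hide a real difference, these effects would have to offset it selectively in one group, which seems unlikely, especially if both days give the same answer.

I would conclude that amphetamine produces a similar proportional rise in extracellular prefrontal dopamine in both lines, and that 0.3 mg/kg MK-801 does not appreciably change it. With about six mice per line in each day 2 arm, modest differences remain possible. I'd report baseline dialysate concentrations alongside the percentages. Any behavioural difference between the lines, or behavioural effect of MK-801, is then unlikely to be explained by the relative size of this dopamine rise, which points towards downstream signalling, other transmitters or other regions.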